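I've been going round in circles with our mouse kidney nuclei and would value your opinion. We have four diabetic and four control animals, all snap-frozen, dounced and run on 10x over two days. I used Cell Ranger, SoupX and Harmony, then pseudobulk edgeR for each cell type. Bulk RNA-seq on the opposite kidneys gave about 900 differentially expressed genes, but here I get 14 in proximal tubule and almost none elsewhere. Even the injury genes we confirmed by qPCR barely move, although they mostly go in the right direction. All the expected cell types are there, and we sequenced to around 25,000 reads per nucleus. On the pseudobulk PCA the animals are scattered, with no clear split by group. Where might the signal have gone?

My best bet is that preparation noise is swamping the signal, since the genes move the right way but the animals scatter. I'd check these in order.

1. Day and dounce variation. Colour the proximal tubule PCA by day, median UMIs and SoupX contamination. Harmony doesn't correct the counts edgeR sees, so fit ~ day + group, provided both groups ran on both days. Use filterByExpr and robust quasi-likelihood fitting, adding one RUVSeq factor if needed.

2. Uneven sampling. Different amounts of cortex and medulla shift the segment mix, so compare proportions per animal and test S1, S2 and S3 separately.

3. Injured cells filed elsewhere. Havcr1 or Vcam1 positive tubule nuclei often cluster separately or fail QC, taking the signal with them. Fold them back in and test their abundance, since bulk also reflects composition.

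4. Nuclear counts. Nuclei miss cytoplasmic changes and give few counts for many genes. Confirm that introns were included, the default from Cell Ranger 7, and compare results without SoupX. If the signal returns and calls far exceed expected recovery, empty droplets may have inflated the contamination estimate, causing overcorrection. See whether it falls with `--force-cells` about 20% above expected recovery, although nuclei can be truly contaminated and a cap can lose real RNA-poor ones.

The quickest discriminator is to sum all nuclei per animal, verify the sample labels, and plot fold changes against bulk for your 900 genes. A slope near one suggests limited power or composition, while a flat one points to sampling or nuclear differences.

If single genes stay weak, test the bulk up and down signatures per cell type with fry or camera. More animals would probably help more than more reads.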